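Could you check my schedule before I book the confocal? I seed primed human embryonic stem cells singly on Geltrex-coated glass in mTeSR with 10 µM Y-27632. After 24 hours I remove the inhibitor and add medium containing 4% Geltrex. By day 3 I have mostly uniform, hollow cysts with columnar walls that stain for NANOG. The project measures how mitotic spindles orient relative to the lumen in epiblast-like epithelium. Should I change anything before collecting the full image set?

The tissue you image in these cultures depends on how long the cells sit before receiving matrix. An overlay about 2 hours after seeding favours irregular cysts in which germ cell-like cells appear beside amnion-like cells. An overlay at 24 hours gives mostly columnar epiblast-like cysts or squamous amniotic tissue. Waiting a day is therefore a problem when someone needs germ cell-like cells.

Your measurement calls for epiblast-like epithelium, so keep your schedule. Moving the overlay forward would bring in mixed lineages and irregular shapes that make spindle angles harder to interpret.

Seed as before and let the cells attach overnight. At 24 hours, replace the medium with mTeSR containing 4% Geltrex, mixed cold, without Y-27632. Renew it daily, including the Geltrex, and keep the interval the same between batches. Because a late overlay can also produce amniotic tissue, stain a spare well for ISL1 alongside NANOG, and restrict your measurements to columnar cysts with a clear lumen. You can go ahead and book the microscope.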